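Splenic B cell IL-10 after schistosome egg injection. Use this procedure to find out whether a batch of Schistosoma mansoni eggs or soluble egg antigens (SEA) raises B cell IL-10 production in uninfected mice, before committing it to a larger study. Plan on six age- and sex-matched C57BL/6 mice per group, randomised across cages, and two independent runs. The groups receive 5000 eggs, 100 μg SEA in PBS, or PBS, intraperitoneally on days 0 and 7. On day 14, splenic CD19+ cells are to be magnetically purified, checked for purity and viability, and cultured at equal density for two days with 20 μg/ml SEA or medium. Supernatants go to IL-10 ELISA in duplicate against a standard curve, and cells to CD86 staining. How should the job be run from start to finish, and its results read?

A batch is active if B cells from injected mice secrete more IL-10 than those from PBS mice under the same culture conditions in both runs. Expect the clearest difference after SEA restimulation, with higher CD86 as supporting evidence of activation.

Fix the smallest useful increase beforehand, for example twofold. Record the batch and its endotoxin content, keep eggs evenly suspended while dosing, and inject equal volumes on days 0 and 7. On day 14, process coded spleens individually, interleaving the groups. Aim for about 95% CD19+ purity and at least 90% viability, then plate each mouse's cells with SEA and with medium. After two days, collect the supernatants and stain CD86 on live B cells. Spread the groups across ELISA plates and dilute any samples above the standard curve. Average the duplicates and analyse log concentrations with the mouse as the unit and run as a blocking factor, reporting fold changes over PBS with confidence intervals.

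Because PBS contains no protein, one might ask whether any foreign protein would produce the same rise. That is unlikely, since a clean soluble protein without adjuvant engages only rare antigen-specific B cells and does little to total splenic B cell IL-10. More importantly, the decision is whether injecting this batch raises IL-10, and PBS is the correct comparator for that. Even a partly general protein effect would leave the answer unchanged, so no additional group is needed.

The comparison with PBS can therefore be taken at face value. Accept a batch that meets the preset increase in both runs, with a pooled confidence interval excluding no change. Reject one that clearly falls short despite healthy cells and a working ELISA, and repeat the test if the runs disagree.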